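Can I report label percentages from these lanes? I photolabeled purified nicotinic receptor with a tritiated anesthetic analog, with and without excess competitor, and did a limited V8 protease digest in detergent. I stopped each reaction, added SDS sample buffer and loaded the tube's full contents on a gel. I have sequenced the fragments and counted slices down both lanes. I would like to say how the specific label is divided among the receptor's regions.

Yes, the ordinary calculation is appropriate. Percentages like these can mislead when a digested complex is solubilized and separated on a gradient, and only its peak is analyzed. A labeled domain may then detach and stay near the top while the remainder sediments much as before. You put each complete reaction on the gel, so any piece that came loose in detergent was loaded with everything else. There are no other fractions to search.

For equal amounts of receptor, subtract each fragment's counts with competitor from its counts without competitor. Divide that difference by the sum of the differences for all fragments. Group precursors with their products when placing them on the sequence, and include the unlabeled fragments, since overlaps can narrow the candidate region. Ends inferred from gel mobility are approximate.

As routine bookkeeping, compare the total with specific label in undigested receptor. Report the percentages as shares of incorporated label. They depend partly on crosslinking efficiency, so they do not give affinities or the number of sites.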